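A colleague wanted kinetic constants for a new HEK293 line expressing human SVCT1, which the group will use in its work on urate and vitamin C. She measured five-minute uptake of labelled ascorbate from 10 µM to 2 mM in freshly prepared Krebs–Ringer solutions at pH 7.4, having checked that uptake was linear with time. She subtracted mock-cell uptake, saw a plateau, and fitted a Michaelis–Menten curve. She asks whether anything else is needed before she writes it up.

Her approach is sound. SVCT1 kinetics need special handling when the substrate being varied is urate, because the millimolar concentrations required are hard to dissolve at neutral pH. In that case pH 10 buffer is useful, since five-minute urate uptake is about as high there as at pH 7.4, subject to a tracer check.

Her substrate is ascorbate, which dissolves readily across her whole range. She has already reached a plateau at physiological pH, so there is no solubility obstacle to overcome. Raising the pH would only speed ascorbate oxidation, and the alkaline tolerance of urate transport cannot be assumed for another substrate anyway.

She should keep the analysis she has. That means expressing mock-subtracted uptake per milligram of protein per minute, fitting v = Vmax × S/(Km + S), and looking over the residuals. Provided the fitted Km lies well below her top concentration, she can report both constants with confidence intervals as values for ascorbate at pH 7.4. No change of buffer is called for.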